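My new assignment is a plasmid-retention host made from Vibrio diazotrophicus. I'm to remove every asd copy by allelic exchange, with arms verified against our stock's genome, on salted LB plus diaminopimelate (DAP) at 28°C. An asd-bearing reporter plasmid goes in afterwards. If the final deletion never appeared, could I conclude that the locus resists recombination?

Mismatched arms would be the usual suspect, but ours are verified. What bothers me is that I can only count successes if a supplement gets into them. Anything stopped at a membrane behaves as though it was never added. Lipid-deficient worms can stay arrested on a free fatty acid yet respond to its ester, possibly because that enters better.

If DAP stays outside, my recombinants will lyse, and I'll mistake their deaths for a lack of recombination.

Added DAP apparently fails to rescue V. natriegens, with poor import suspected. For my species that's an open question, so I'll complement before the final deletion, using constitutive asd on a compatible plasmid lacking the arms. Beside it I'll edit an empty-vector strain on DAP, and genotype both from outside the arms. If only complemented cells yield deletions, I'll blame chemical rescue and abandon the plasmid-free intermediate.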